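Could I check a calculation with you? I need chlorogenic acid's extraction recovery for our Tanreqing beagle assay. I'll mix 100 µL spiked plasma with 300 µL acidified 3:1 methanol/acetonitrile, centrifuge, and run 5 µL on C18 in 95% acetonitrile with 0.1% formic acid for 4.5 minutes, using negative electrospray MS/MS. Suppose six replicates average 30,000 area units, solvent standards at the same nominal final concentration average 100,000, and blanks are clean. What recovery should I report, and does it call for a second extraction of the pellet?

The arithmetic gives 30,000/100,000, or 30%, but that equals recovery only if a molecule of chlorogenic acid gives the same signal in plasma extract as in clean solvent. Your samples differ from the standards in two ways: they have been extracted, and they carry plasma components into the source.

That second difference is likely to be large here. Chlorogenic acid is very polar and will have essentially no retention on C18 in 95% acetonitrile. It will emerge near the solvent front with the salts and polar metabolites that precipitation leaves behind, where severalfold suppression is quite plausible. For illustration, 90% recovery with only a third of the normal response would give exactly your result. Clean blanks can't exclude this, because suppressing compounds needn't give any signal in your transition.

Real loss to the pellet is also possible, since chlorogenic acid binds albumin. However, three volumes of acidified organic solvent should release most of it and keep it dissolved. Liquid trapped in the pellet has about the same concentration as the supernatant, so it wouldn't lower your signal. A 70% extraction loss seems much less likely than suppression.

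I would report 30% only as overall process efficiency, and I wouldn't add a second extraction on this evidence. Extract blank plasma, ideally from six dogs, and spike the supernatants to the same nominal final concentration, matching the solvent composition throughout. Recovery is 30,000 divided by their mean area, and the matrix factor is that area divided by 100,000. If they read about 35,000, for example, recovery is 86%, and the fix is chromatographic: start at roughly 5 to 10% acetonitrile and run a gradient. I expect something nearer that outcome. Re-extraction is worth trying only if the post-extraction spikes read far above 30,000.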